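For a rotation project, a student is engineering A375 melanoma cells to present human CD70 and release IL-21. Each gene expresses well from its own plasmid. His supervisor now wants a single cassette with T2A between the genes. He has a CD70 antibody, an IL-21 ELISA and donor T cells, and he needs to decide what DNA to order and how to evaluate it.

**Question 1. How should he lay out the cassette?**

His leading design should be CD70, T2A, IL-21. CD70 is a type II protein, with its N-terminus in the cytosol, and such a protein can lose nearly all surface expression when it follows a secreted partner. One unproven explanation is that the earlier signal peptide commits the ribosome to the translocon and interferes with insertion of the next protein.

He should begin with a Kozak sequence and the entire CD70 coding region, minus its stop codon. The native signal anchor stays, and no signal peptide is added. T2A comes next, followed by IL-21 with its own signal peptide and the terminal stop codon.

**Question 2. A labmate objects that this leaves a tail on the domain that binds CD27. Should he switch?**

He should not switch on that argument alone. The tail is about twenty residues long and could lower activity, but an unaltered binding domain is of little use if it never reaches the surface. For 4-1BBL with IL-12, position matters much more than the tail. Whether that extends to CD70 with IL-21 is uncertain, so he should order the opposite layout as a comparator.

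**Question 3. What measurements should settle the choice?**

He should transfect each layout and the pair of original plasmids in parallel, holding total DNA mass constant. Around two days later, he needs both CD70 flow cytometry on unpermeabilized cells and an IL-21 ELISA on their medium. Flow is essential because a layout with failed display can still pass the ELISA. Losing either protein disqualifies a layout.

He should then test whatever passes with the donor T cells. If stimulation is low, an immunoblot can reveal unseparated CD70–IL-21 protein. Modest stimulation alone is not grounds for discarding a cassette that expresses both products well.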